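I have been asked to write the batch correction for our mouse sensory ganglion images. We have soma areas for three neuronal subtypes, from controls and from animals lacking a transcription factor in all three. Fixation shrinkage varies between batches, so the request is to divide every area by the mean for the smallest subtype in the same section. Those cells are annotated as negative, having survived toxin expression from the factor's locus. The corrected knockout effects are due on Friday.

I should correct each batch against its control animals, and measure the transcript in the small neurons before trusting them as a ruler. Their survival tells me only that any toxin they made was insufficient to kill them. They could still make enough factor to need it.

The denominator matters most here. If deletion shrinks both the reference cells and the larger cells by the same proportion, my ratio will erase a real effect entirely.

I will request fluorescent in situ hybridization on spare sections, subtract background from each identified cell's mean intensity, and use mutant sections to check the probe. If the small neurons have signal and size follows expression across subtypes, I expect them to drop below their usual size. Any sensation they support may also weaken without disappearing.

I will therefore report them as an outcome, with matched ganglion levels, marker confirmation and cell counts. The precedent is only one retinal factor, so I will check for shrinkage directly in controls and mutants that were fixed together.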